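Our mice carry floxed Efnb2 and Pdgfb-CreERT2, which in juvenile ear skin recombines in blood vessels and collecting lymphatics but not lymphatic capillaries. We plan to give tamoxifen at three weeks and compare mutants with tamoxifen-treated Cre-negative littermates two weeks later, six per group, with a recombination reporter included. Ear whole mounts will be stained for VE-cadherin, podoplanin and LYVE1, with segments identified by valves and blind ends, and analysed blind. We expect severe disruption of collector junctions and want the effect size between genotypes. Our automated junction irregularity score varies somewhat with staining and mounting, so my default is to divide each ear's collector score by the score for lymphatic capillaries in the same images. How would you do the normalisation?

Dividing by capillaries in the same image would help if they share the collectors' technical variation and are themselves unaffected by genotype. The first condition is plausible, since they share staining and mounting, although capillary buttons and collector zippers may not respond proportionally to weak staining.

The second is harder. Your reporter can confirm that capillaries haven't recombined, and valves and blind ends should keep segment identity reliable even if LYVE1 changes. But unrecombined capillaries still drain into the collectors you expect to disrupt severely. If those leak or drain poorly, capillary pressure and flow can change, and capillary junctions remodel in response to their mechanical and inflammatory surroundings. Two weeks in a growing ear allows time for that. Deletion in blood vessels offers another route, through altered fluid filtration.

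Your denominator could therefore carry a genotype effect of its own. If collector irregularity doubled while the capillary score rose by half, the ratio would show only a 1.33-fold increase. If capillaries instead became more zipper-like and scored lower, it would exaggerate the effect. Neither shift is certain, but a nonsignificant capillary difference with six mice per group wouldn't exclude one large enough to matter.

What would you lose by not dividing? You would keep some staining and mounting noise. With genotypes processed together, that should widen the interval without systematically shifting the estimate, which is the better trade when effect size is your goal.

So I wouldn't normalise to capillaries. Stain, mount and image mutants alongside their littermates in balanced batches with fixed settings. Average the raw collector scores to one value per mouse, and estimate the genotype difference and its confidence interval with batch as a blocking factor. Report the capillary scores separately, as an outcome in their own right.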